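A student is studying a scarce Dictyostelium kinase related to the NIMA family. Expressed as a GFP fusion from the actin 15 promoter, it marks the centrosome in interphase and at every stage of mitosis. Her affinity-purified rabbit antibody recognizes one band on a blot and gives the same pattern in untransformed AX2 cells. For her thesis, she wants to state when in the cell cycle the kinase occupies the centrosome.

**Most people would call it permanent, since both methods agree. Is that justified?**

No. Overexpression can make a visitor look resident, while the antibody may also bind a permanent coiled-coil protein hidden in the same band. Their agreement validates neither.

**What would establish the timing?**

She should knock mNeonGreen into the endogenous locus without adding a promoter, check that the cells are healthy, and film divisions with red tubulin as the clock.

**What if the signal is faint?**

She should use tandem mNeonGreen. Raising expression would bring back the original problem.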